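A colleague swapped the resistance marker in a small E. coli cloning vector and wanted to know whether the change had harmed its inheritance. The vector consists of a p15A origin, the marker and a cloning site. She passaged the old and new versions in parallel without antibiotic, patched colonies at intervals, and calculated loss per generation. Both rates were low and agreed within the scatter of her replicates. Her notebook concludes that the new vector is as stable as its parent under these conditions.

Her reading is sound. A near-normal loss rate can mislead when a plasmid expresses weakened partition genes beside their own centromere, because that arrangement can mask defects. Such alleles should also be tested from a separate low-copy vector against a centromere-only plasmid. Her vector, however, has neither partition genes nor a centromere, so this masking cannot occur and there is nothing to separate. The ordinary passage experiment answers her question. She should report both loss rates with their uncertainty, state the host and medium, and start using the vector.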